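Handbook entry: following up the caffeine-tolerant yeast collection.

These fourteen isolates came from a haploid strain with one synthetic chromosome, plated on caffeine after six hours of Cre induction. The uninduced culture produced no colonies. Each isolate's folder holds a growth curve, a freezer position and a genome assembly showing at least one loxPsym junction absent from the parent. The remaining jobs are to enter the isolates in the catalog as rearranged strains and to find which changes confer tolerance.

Calling survivors rearranged is unsafe when the only evidence is an empty uninduced plate, because induced cultures can also yield many unrearranged colonies. Here, every isolate has its own sequenced new junction. The label is justified, so proceed with ordinary mapping.

1. Catalog all fourteen as rearranged, listing their junctions. Each was examined directly, so there is no unknown fraction to estimate and no reason to repeat the selection with a Cre reporter.
2. Compare the assemblies. A junction shared by independent isolates is a good lead, since the same selection recovered it more than once.
3. Backcross to wild type and score the spores on caffeine. PCR tags that distinguish synthetic from native DNA reveal which regions travel with tolerance, separating useful changes from passengers.
4. Measure expression of genes beside the leading junctions. An inversion can suppress an intact gene by detaching its 3′ untranslated region.
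5. Rebuild the best candidate change in the parent and retest it on caffeine. This establishes whether that change is sufficient for tolerance.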